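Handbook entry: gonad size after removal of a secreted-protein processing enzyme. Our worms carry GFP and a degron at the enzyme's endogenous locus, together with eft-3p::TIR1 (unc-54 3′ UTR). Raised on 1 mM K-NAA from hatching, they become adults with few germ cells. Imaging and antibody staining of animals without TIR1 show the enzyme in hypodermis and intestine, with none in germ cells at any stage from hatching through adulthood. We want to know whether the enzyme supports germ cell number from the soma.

Use the standard somatic interpretation for this strain.

1. Note where the protein is. Prolonged auxin treatment with eft-3p::TIR1 can also deplete germline protein, so a target shared by soma and germ line needs germ cell measurements and a comparison of germline-only with single-tissue drivers. This enzyme is absent from germ cells throughout treatment, so they have nothing to lose.

2. Grow tagged animals with and without TIR1, each with and without auxin. These groups reveal effects of the compound and any auxin-independent degradation.

3. Confirm that GFP falls in hypodermis and intestine, because the phenotype should accompany loss of the enzyme.

4. Count germ cells blind in stage-matched adults, so that slow development is not mistaken for a germline defect.

5. If the reduction tracks depletion, report that the enzyme acts non-autonomously from the soma. Naming the responsible tissue would take single-tissue drivers.

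Evidence for germline depletion by this driver is limited, and labs differ. When you adapt this entry to a protein found in germ cells, check its level there yourself.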